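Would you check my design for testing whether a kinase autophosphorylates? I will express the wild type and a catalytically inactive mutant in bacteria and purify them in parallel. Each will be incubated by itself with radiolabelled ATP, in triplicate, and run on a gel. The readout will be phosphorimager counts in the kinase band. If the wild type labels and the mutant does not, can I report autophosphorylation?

Yes, you can. Extra care is needed when mass spectrometry is used to map sites on a bacterially expressed substrate, because sites can appear without added kinase. That varies among labs and calls for checking each batch with replicated ATP-only reactions. Your assay has no separate substrate and no spectral identification, and it counts only phosphate added during the incubation. The inactive mutant also tests whether labelling needs the kinase's own activity. Subtract the gel background, normalise the counts to protein loaded, and report reproducible labelling specific to the wild type as autophosphorylation.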